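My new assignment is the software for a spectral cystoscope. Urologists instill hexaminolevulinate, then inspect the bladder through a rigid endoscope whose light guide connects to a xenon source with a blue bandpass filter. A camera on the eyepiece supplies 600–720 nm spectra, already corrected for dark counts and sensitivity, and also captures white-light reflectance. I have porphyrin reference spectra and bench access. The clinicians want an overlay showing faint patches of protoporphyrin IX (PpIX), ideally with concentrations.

A bandpass filter on xenon is the same arrangement found in many operating microscopes, and sending the light down an endoscope does nothing to purify it. I should expect imperfectly blocked lamp light to return from the bladder wall, increasing toward longer wavelengths. It can beat the downward trend of autofluorescence, and neither existing correction removes it.

That makes an unrestricted tilt the essential feature of my code. Each spectrum gets the model a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60. The PpIX weight a and photoproduct weights cₖ cannot go negative, while b₀ and b₁ can go either way. The familiar falling-only background would leave reflected light to distort those weights and enlarge their errors. It would probably hide weak patches too, though I can only put a number on that by adding synthetic PpIX of known strength to blanks and refitting.

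I cannot assume a line is adequate for these optics. I will plot residuals from ordinary mucosa, mirror-like highlights and porphyrin-free phantoms, and reach for a quadratic term or recorded leak spectrum only if a consistent shape survives.

What should light up on screen? Blood changes the smallest detectable concentration too much for any preset threshold to work. Instead, I will take s²(AᵀA)⁻¹ as the covariance, A being the design matrix and s² that pixel's residual variance. This yields a 99.99% confidence half-width h for a. The pixel stays transparent unless a exceeds h, and then its opacity is 1 − h/a.

Quantification comes afterward. I divide the fluorescence by Rx·Rm^p, with Rx the calibrated 465–485 nm reflectance and Rm its 625–645 nm counterpart. Phantoms spanning bladder-like scattering and absorption, viewed through this endoscope, will fix p, the bounds on the correction and the concentration scale. Values from tissue with under about 1% blood get flagged as unreliable.

Before release, I need serial dilutions to show where contrast-to-noise against matched blanks exceeds three, along with agreement with a contact probe. Even then, I will have shown that we detect PpIX, and pathology must establish what those patches are.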